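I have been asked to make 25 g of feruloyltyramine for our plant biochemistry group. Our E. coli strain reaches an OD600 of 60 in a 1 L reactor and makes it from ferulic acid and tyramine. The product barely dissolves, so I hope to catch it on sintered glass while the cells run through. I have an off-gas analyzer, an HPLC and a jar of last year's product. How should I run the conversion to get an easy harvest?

My first instinct is to seed from that jar to grow bigger crystals. Here, though, seeding with pure or crude product tends to clog the filter. It removes the supersaturation spike without preventing the respiration dip or raising the titer. The evidence is thin, so if unseeded runs fail, I can test seeds against an unseeded control by filtration time and recovery.

The jar stays shut. After expression, I will feed ferulic acid at 5 mM/h and tyramine at 5.5 mM/h in defined salts medium at pH 7 and 25 °C. Dissolved product should climb to seven to ten times its solubility, then fall to about 0.2 mM as it nucleates. I expect CO2 output to halve and recover unaided within about five hours. A lasting drop with accumulating substrate means a slower feed if early, or harvest if late.

I will vacuum-filter that same day through 16–40 µm glass, wash twice with 40 mL of 2% HCl, dry the cake, and check filtrate loss and purity by mass.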